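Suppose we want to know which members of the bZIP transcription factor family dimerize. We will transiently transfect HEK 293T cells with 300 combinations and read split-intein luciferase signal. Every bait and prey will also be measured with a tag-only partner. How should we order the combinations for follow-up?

Add several dozen pairings unlikely to bind, covering your candidates' range of B × P, the product of the bait and prey tag-only signals. You will be tempted to divide each signal, S, by that product. But a tenfold larger product brings only about fivefold more background, which probably comes from the intein halves' own affinity. Division therefore punishes pairs with bright controls and hardly beats raw counts. Fit log S = α + β·log(B × P) to the unlikely pairings alone. Subtract the fitted value from each candidate's log S, and follow up the largest differences first.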